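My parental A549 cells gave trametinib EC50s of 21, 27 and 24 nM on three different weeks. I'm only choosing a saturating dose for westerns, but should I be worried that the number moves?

No, that's very good agreement. Cell-based EC50s often vary twofold between weeks, and yours are all within 13% of their 24 nM mean.

- Use 250 nM, about ten times your EC50, with matched DMSO at 0.1% or less.
- Treat for one to two hours, then blot for phospho-ERK and total ERK. To confirm saturation, include 100 and 500 nM on the first gel.
- If you treat for 24 hours or longer, some phospho-ERK may return through feedback in KRAS-mutant cells like A549, so keep an early time point for comparison.

Judge inhibition by phospho-ERK, since phospho-MEK can rise even when the drug is working. Add the drug to the existing medium, because fresh serum stimulates the pathway.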